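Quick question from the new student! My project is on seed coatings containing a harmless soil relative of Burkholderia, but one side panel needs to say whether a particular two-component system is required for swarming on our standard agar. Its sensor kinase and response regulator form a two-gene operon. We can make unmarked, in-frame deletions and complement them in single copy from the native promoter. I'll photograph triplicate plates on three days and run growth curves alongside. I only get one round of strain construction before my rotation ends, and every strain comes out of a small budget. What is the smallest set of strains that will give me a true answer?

With only one round of construction, we need a mutant whose behaviour we can interpret whether it swarms or not. Suppose we removed just the kinase and swarming continued. The system might be dispensable, but the regulator might also still be working, phosphorylated by acetyl phosphate or another kinase. Our plates could not tell those apart.

Removing just the regulator is better, since that eliminates the normal output. It does leave a kinase without its partner, which could in principle act on another regulator. Because the genes sit together, we can remove both with one construct for the same effort and avoid both ambiguities. We would lose the ability to assign a role to each protein, but the panel asks only whether the system is required, so separate single mutants would buy information we do not need.

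Now suppose the operon mutant fails to swarm. A stray mutation or an effect on neighbouring genes could look the same. The unmarked, in-frame design makes the latter unlikely, and rescue by a single copy of the operon under its own promoter would answer both objections. Slow growth could also shrink a swarm, which our growth curves address. Agar moisture varies, but comparison with the parent on triplicate plates over three days should separate that from a consistent defect.

We might wonder about an empty-vector strain. A single insertion at a neutral site is very unlikely to restore swarming by itself, though, so it hardly earns its cost here.

Let's use three strains: the wild type, an unmarked deletion of both genes, and that deletion complemented with the whole operon. That means building two. Lost swarming with normal growth and rescue means the system is required on our agar, while continued swarming means it is not. We can be quite confident in either reading.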